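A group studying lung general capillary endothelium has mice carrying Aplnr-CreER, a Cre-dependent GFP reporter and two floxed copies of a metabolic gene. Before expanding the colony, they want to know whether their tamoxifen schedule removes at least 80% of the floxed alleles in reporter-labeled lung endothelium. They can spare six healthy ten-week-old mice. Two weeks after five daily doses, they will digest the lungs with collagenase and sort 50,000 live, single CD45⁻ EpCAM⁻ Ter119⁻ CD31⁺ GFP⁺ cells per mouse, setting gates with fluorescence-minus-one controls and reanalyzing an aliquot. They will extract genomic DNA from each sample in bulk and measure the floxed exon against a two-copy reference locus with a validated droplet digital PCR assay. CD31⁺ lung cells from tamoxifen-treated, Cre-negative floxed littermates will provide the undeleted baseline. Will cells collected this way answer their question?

A reporter often recombines more readily than a floxed target, so GFP alone cannot establish deletion. Here, though, GFP only selects the cells, and the exon is counted directly. Selecting green cells could overstate deletion across all general capillary endothelium, but the group is asking about labeled endothelium, which is exactly what they are sorting.

The baseline cells will include arterial, venous and other endothelium in different proportions from the GFP⁺ sample. That would worry me if they were measuring RNA, as would the stress of collagenase digestion. In genomic DNA, however, every subtype from a Cre-negative mouse has two copies of the exon for two of the reference. The littermates also receive tamoxifen, so I see no reason to distrust that baseline.

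Could unwanted DNA move the answer much? The gates exclude blood cells, epithelium, dead cells and doublets, and reanalysis will show the purity achieved. Even with 5% undeleted contaminants, a true deletion of 90% would read as 85.5%. Excised DNA can also linger as a circle in cells that seldom divide, and I cannot be sure that two weeks clears it all. Both effects add exon copies, so they could make an adequate schedule look worse, but neither could make a poor one pass and prompt a mistaken expansion.

As for precision, 50,000 cells contain about 100,000 reference copies, ample for a validated droplet assay even after substantial extraction losses. Variation between mice will probably exceed counting error, and measuring each separately will reveal it. Six animals should distinguish a clear success from a clear shortfall, although a mean within a few points of 80% would remain borderline. Bulk DNA cannot say which cells lost one allele and which lost both, but their threshold concerns the fraction of alleles, which is one minus the exon ratio normalized to baseline.

I am fairly confident that these cells will answer their question, and I would go ahead with the collection as planned.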